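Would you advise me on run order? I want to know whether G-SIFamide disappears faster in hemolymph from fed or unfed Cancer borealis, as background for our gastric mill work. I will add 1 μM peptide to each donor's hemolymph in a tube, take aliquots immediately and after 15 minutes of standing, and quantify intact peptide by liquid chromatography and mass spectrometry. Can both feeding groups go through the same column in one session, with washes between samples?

These data arise when peptide extracted from each aliquot leaves the column and produces an ion signal. Calibration converts that signal to a concentration, and the difference between a donor's two aliquots shows how much intact peptide was lost in the tube.

Sharing one detector between samples becomes a problem when that detector is a living C. borealis stomatogastric ganglion. There, one static incubation with 1 μM G-SIFamide in hemolymph largely prevents the peptide from eliciting another gastric mill rhythm, so each ganglion gets a single strong exposure. Your samples go from tubes into an instrument. Whatever causes the lasting change in ganglia, your measurement contains no circuit that could undergo it, and ordinary analytical practice is enough.

1. Collect hemolymph from independent donors in each feeding group, and match storage, tube type, volume and incubation temperature.
2. Add the peptide, take your two aliquots on schedule, and immediately stop enzyme activity with your validated extraction procedure.
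3. Add the same amount of internal standard to every aliquot at extraction, ideally an isotope-labeled version of the peptide.
4. Prepare calibrators in extracted hemolymph, and check recovery and matrix effects for both feeding states. Include unspiked samples to measure any native peptide.
5. Balance fed and unfed samples, and early and late aliquots, across the injection sequence. Intersperse a pooled quality control sample to follow drift.
6. Use your normal needle and column washes, with blanks to confirm that no material passes into the next injection.
7. For each donor, divide the concentration at 15 minutes by the starting concentration. Compare these fractions between feeding groups, treating the donor as the replicate.

The result will describe the peptide's stability in each fluid, which is the question you are asking. Go ahead and run both groups on the same column in one session.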